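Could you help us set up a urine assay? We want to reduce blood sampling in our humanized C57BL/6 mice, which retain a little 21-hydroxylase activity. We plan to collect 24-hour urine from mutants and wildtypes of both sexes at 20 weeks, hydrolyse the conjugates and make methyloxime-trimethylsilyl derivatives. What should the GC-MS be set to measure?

Moving from blood to urine puts a round of metabolism between the hormone and your detector. Those reactions vary among species, so knowing what accumulates does not tell you what is excreted.

Your mutants accumulate progesterone, since adult mouse adrenals lack CYP17A1. Human metabolism would point to pregnanediol, but mice hydroxylate steroids much further. A method built on that prediction could leave the informative peak unrecorded and persuade you that urine is useless.

Measure tetrahydroprogesterone bearing three extra hydroxyls, probably at positions 6, 11 and 16. It is strongly raised in mutants of either sex. Keep tetrahydrocorticosterone as supporting evidence in females only, because even normal males have none detectable.

Begin with full scans, comparing genotypes within each sex. The parent mass is 366, and adding 29 for one ketone and 72 for each of four hydroxyls gives 683, with fragments expected at m/z 652 and 562. Distinguish the peak from its isomer tetrahydrocortisol by retention index and the complete spectrum, then pick quantifier and qualifier ions from what you see. Before cutting back on bleeding, test separate male and female cutoffs in independent genotyped mice, alongside plasma progesterone.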